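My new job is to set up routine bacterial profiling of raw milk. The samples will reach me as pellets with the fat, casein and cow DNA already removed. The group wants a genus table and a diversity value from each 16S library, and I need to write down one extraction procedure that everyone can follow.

I mustn't judge extraction by yield. Intense beating can amplify nicely yet leave Staphylococcus, Streptococcus and Shannon diversity lower than they would be with prior digestion. My order will be lysozyme with mutanolysin, proteinase K, beads, then column. Thirty minutes per digestion is enough.

How hard should I beat? More isn't necessarily better, so I'll test mild and harsh settings on a defined mixture of intact staphylococci, streptococci, Corynebacterium and Gram-negatives, keeping whichever best returns what went in.

Since labs disagree, I'll verify on split milks that the enzyme effect exceeds replicate scatter.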